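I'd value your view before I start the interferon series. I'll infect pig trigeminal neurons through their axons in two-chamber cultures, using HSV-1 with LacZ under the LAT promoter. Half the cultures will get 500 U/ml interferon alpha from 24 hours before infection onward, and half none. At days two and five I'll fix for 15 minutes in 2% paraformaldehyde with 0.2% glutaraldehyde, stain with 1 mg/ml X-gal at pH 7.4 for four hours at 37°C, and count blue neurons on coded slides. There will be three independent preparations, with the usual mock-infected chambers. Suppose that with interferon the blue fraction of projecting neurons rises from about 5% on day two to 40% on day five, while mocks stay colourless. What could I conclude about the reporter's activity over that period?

Let's start with what else could turn a neuron blue. Neurons have their own lysosomal beta-galactosidase, and its activity can rise as cultures age. But that enzyme works best at acidic pH, and we are staining for only four hours at pH 7.4, which favours the bacterial enzyme. To explain our result, it would have to stain about a third of the projecting neurons by day five while leaving the mocks colourless. Provided the mocks follow the same timing and treatments, as usual, that is very unlikely.

Next, might another promoter driving LacZ give the same rise? We haven't tested that, so we couldn't claim that the behaviour is unique to LAT. However, lytic promoters, and many foreign ones, tend to be silenced as HSV-1 becomes quiescent, so a late rise is hardly automatic. More importantly, our LacZ is driven by the LAT promoter, and whatever another construct might do would not undo the observation about this one.

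Finally, we should consider what blue measures. Beta-galactosidase is fairly stable and X-gal scoring has a threshold, so steady production can carry cells into view over several days, just as delayed switching on can. That limits what we can say about transcription rates, but either route requires reporter expression in those neurons.

So we can conclude that, under interferon, the fraction of projecting neurons with detectable LAT-promoter-driven reporter activity rose about eightfold, from 5% to 40%, between days two and five. That is consistent with LAT expression building up as a latency-like infection is established. It does not mean that transcription per cell rose eightfold, or by itself prove latency, and the untreated cultures will tell us how much of the pattern depends on interferon.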